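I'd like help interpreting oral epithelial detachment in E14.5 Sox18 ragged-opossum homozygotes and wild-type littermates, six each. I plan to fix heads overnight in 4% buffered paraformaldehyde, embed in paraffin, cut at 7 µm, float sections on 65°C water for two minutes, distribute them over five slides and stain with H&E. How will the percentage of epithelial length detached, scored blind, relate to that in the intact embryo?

Let's follow the tissue and ask where a gap could open. Fixation, dehydration and embedding shrink epithelium and loose mesenchyme by different amounts, and cutting can tug them apart. In well-fixed E14.5 heads, though, we'd expect only occasional small splits, with normal oral epithelium staying largely attached.

Then we reach the water bath. Ordinary paraffin melts at roughly 56–60°C, and sections are normally floated at about 40–45°C. At 65°C, the wax in a 7 µm section melts within seconds. For the rest of the two minutes, unsupported tissue spreads on the water, and the cohesive epithelial sheet can pull away from the delicate mesenchyme. That could easily rival any real detachment, and some sections may disintegrate.

Can we subtract the wild-type value as background? That requires equal damage in both genotypes, but Sox18 mutants can be oedematous, and a weakened yet attached interface may split more readily. We could therefore create a convincing genotype difference in the bath. All five slides share that exposure, and a blind scorer would faithfully count the artificial gaps.

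So we should expect the percentage to overestimate detachment in the intact embryo, possibly more in mutants, with no reliable correction. Let's float at about 40–42°C just until the sections flatten, then dry them at 37°C. We can check the remaining gaps in cryosections from separate heads, trusting most those that recur at the same site through serial sections and contain cells or proteinaceous fluid.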